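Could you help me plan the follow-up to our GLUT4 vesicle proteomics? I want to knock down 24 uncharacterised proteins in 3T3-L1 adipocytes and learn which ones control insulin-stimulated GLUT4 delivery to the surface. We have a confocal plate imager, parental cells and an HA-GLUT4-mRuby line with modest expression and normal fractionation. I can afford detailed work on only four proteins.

The natural first move is to image HA/mRuby ratios and put the negatives down to redundancy or leftover protein. That could discard your best candidates. There is a 3T3-L1 reporter line that largely fails to register knockdown effects on endogenous surface GLUT4, at low and high insulin alike. It has only about double the normal GLUT4, fractionates properly and is fully sensitive to Akt inhibition, so your line's credentials don't settle the matter.

Make the parental cells your main screen.

1. Transfect them with the 24 siRNAs, alongside non-targeting and Rab10 controls.
2. On assay day, withdraw serum for 2 h in bicarbonate-buffered medium. Stimulate for 20 min with 0, 0.5 or 100 nM insulin.
3. Incubate the living cells with 10 µg/ml LM048 for 2 h at 4°C to label surface GLUT4. Then fix in 4% paraformaldehyde and detect with a fluorescent anti-human secondary.
4. Measure total GLUT4 for every knockdown. Surface and total falling in proportion points to lost transporter, whereas a falling surface/total ratio supports a trafficking role. The antibody may also be sensitive to conformation.

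This picks up most established regulators, though Akt1/2 is among those it misses.

If you want the reporter for later mechanistic work, qualify it first. Put both lines on one plate with non-targeting, Rab10 and Trarg1 siRNAs, with and without 100 nM insulin, and do three repeats. Co-stain surface transferrin receptor, and troubleshoot transfection if its responses differ between lines. Then compare endogenous surface/total in parental cells with HA/mRuby in the reporter. If the first drops and the second drops as far, the reporter is provisionally usable for trafficking, with important negatives rechecked in parental cells. If not, give its negatives no weight.

Choose your four proteins from the parental surface and total measurements.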